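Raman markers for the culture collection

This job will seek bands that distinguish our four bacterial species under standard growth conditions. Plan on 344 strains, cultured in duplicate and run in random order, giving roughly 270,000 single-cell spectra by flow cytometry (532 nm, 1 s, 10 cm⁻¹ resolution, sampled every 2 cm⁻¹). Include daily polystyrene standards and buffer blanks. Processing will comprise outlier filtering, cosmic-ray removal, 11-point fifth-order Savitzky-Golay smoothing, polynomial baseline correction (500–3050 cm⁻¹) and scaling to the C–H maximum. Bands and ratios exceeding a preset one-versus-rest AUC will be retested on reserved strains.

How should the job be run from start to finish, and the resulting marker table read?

A bacterial Raman spectrum sums signals from proteins, nucleic acids, lipids and pigments, so species differ mostly in relative band heights. Smoothing could alter those heights if it flattened narrow peaks. Here, however, the window spans only 20 cm⁻¹, and a fifth-order fit closely follows bands already broadened to at least 10 cm⁻¹. The sharpest, such as phenylalanine near 1003 cm⁻¹, will lose roughly a few percent. Every species receives the same small adjustment, so the smoothing can stay as planned.

Reserve strains from each species before selecting anything, keeping duplicates together. Grow and harvest consistently, acquire in random order, and use the polystyrene to correct wavenumber drift and the blanks to identify background. Process all spectra identically, recording how many are rejected. Expect about 390 spectra per culture before filtering. Check agreement between duplicates, calculate one-versus-rest AUCs on the discovery strains, then fix the candidates, directions and cutoffs before testing the reserved set. Obtain confidence intervals by resampling strains, since cells from one culture are not independent replicates.

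The table should list each band or ratio, its species, direction, tentative assignment and both AUCs. An AUC of 0.9 for an elevated marker means that a random target cell outranks a random other cell 90% of the time. Single-band values are relative to the C–H signal. Entries that hold up in reserved strains are valid species markers under these growth conditions.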